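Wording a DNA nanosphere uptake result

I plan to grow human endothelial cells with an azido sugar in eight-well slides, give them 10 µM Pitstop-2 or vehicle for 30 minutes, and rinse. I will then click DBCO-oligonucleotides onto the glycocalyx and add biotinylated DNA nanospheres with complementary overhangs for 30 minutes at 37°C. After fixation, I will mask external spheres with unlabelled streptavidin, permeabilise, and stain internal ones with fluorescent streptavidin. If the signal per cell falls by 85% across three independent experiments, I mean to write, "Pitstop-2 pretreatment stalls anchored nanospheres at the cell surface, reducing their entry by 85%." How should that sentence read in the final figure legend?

Your stain reports spheres that were protected from the first streptavidin and became accessible after permeabilisation. That is a reasonable measure of internal material, but it deliberately hides the surface population. Saying that spheres stall there requires them to have anchored and then stayed outside, and neither step is measured.

The order of treatment makes this gap matter. Pitstop-2 comes before both the click reaction and hybridisation, so any effect on the amount or accessibility of labelled glycocalyx could reduce the number of spheres captured. Cells that bind far fewer spheres and internalise them normally would look just like cells that bind normally and cannot internalise them. Reduced anchoring is only a possibility, but Pitstop-2 has effects beyond clathrin, so its intended action cannot settle the matter or identify the uptake route.

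The rinse raises a different concern, because inhibition can reverse during the click and uptake steps. Recovery would tend to shrink the effect, however, and your word "pretreatment" describes the exposure accurately. Incomplete masking and endogenous biotin would add background, which, if similar in both groups, would also make the reduction look smaller. These are unlikely to manufacture an 85% fall, although they favour attaching the number to fluorescence instead of an absolute rate of entry. Measuring per cell accounts for simple differences in cell number, and three independent experiments reasonably support so large a change.

Write: "Pitstop-2 pretreatment (10 µM, 30 minutes, rinsed out before oligonucleotide attachment) reduced intracellular nanosphere fluorescence per cell by 85% relative to vehicle (three independent experiments)." Leave out the claim that anchored spheres stall at the surface, because reduced anchoring remains an untested risk. I am confident that your result would support this narrower legend.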